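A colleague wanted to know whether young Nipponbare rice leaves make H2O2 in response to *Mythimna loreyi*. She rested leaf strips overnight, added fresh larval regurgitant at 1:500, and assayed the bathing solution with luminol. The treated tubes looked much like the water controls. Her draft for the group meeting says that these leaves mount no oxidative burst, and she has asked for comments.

The conclusion is premature. Even at 1:500, crude regurgitant suppresses luminol light enough to conceal a leaf's entire burst. Heating is unlikely to help because the interference appears to come from small molecules, and further dilution also weakens the stimulus.

She should dialyze the unheated regurgitant against cold water using a 3.5 kDa membrane, keep what stays inside, and apply that at 1:100. She should read treated and water-only strips before addition and about one, three and five hours afterward. Her conclusion will then apply to the large elicitors retained.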